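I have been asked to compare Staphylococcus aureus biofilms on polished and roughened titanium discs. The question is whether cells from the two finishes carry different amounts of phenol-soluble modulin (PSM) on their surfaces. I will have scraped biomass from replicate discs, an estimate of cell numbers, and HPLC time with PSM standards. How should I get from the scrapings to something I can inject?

Most people would reach for lysostaphin, add 2% CHAPS, and clear the lysate. Yet for overnight broth cultures of strain Newman, that yields less PSM than washing unbroken cells. I should watch for the same loss here.

So I'll pellet the scrapings, vortex them for 10 minutes in 300 µl of 6 M guanidine hydrochloride, and spin for 5 minutes at 20,400g. The supernatant gets prepared for HPLC and read against standards.

Is that certain to work? No. The advantage hasn't been established in biofilms, and a wash may leave peptide behind. To check, I'll incubate matched pellets with enzyme or plain buffer, bring them to equal volumes at 2% CHAPS, and clear them. Consistently less PSM per cell after digestion means loss. Any other outcome could conceal loss behind released internal peptide, so I'd trust a lysate only if it returned nearly all of a PSM spike added before digestion.

I'll compare the finishes using the wash and call the quantity extractable surface PSM.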